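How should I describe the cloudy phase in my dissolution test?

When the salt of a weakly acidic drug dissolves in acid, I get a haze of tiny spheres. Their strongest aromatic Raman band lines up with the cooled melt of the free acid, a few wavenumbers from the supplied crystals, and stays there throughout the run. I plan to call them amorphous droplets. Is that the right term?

Best answer: Test the spheres for crystalline order before naming them. Your band argues only against the crystal form you measured. Another polymorph can share the melt's band position and keep the outline of the droplet it grew in, so everything you describe could survive crystallization.

Take separate samples from the dissolving surface, haze and sediment, early and repeatedly, recording pH. Examine them immediately, still wet.

For a single enantiomer, use second harmonic generation (SHG), since its crystals lack an inversion center and amorphous material gives no bulk signal. Confirm a narrow peak at half the laser wavelength to exclude fluorescence, rotate the polarization over dark particles, and overlay a Raman map to identify leftover salt. If the crystals could be centrosymmetric, or you lack SHG, use polarized microscopy or diffraction.

Also compare entire spectra, including 2850–3100 cm⁻¹, with salt, crystal and melt. Follow up suspected polymorphs with repeat runs and powder diffraction, remembering that drying can alter them. Say "amorphous" only where the whole spectrum matches the melt and no order is detected.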